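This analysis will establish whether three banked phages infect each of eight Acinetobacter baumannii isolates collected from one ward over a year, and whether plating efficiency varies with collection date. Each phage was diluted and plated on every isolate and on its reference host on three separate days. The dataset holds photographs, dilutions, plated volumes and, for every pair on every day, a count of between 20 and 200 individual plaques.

**Infection calls.** Agar results can understate host range in this species when a pair produces no visible effect or only confluent clearing. Such pairs require low-dose passage in broth, followed by titration on a plaque-forming indicator, before a negative call is made. All 24 pairs in this dataset produced individual plaques, which already show productive infection. We will classify all of them as infecting on lawns and will perform no liquid passage.

**Calculation.** Each titre will be the plaque count divided by the plated volume in ml and by the dilution. Efficiency of plating will be the titre on the isolate divided by the same day's titre on the reference host. We will report the mean and standard deviation of the three log10 ratios for each pair.

**Change over time.** We will plot these means against collection date for each phage. Because the eight isolates may be related, trends will be treated as descriptive.

**Scope.** Conclusions will concern infection and plating efficiency on agar, and will make no claim about growth suppression or treatment value.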